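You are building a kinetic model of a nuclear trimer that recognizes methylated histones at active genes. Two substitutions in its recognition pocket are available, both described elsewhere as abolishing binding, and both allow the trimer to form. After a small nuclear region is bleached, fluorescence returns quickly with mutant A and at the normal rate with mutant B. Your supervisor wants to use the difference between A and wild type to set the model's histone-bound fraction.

**1. Can mutant A supply that parameter?**

It cannot yet. Tripling a protein's mass slows free diffusion only about 1.4-fold, so large mobility differences mostly reflect contacts with slow partners. A pocket substitution can weaken one of these, such as an association with RNA polymerase II (Pol II), while leaving assembly intact. The model would then credit histones with retention that Pol II provides. Mutant B is equally uninformative for now, because it may still bind histones in your hands.

**2. What must be measured first?**

Test both constructs against wild type for direct binding to the methylated ligand and for a function that requires it. A reporter alone is indirect.

Next comes the check most easily missed. Affinity-purify each complex through an unmutated subunit, and blot for the other subunits and likely endogenous anchors, including Pol II. Compare partner signal per recovered complex across replicates. Isolated partner fragments may miss contacts.

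Put GFP on the unmutated subunit, and image wild type, both mutants and a fast subassembly. Start by bleaching about 1.4 µm² and imaging every 0.4 seconds for 30 seconds, sampling about 30 cells over three transfections. Calculate (spot − background)/(reference − background), where the reference is an unbleached region, and divide by the prebleach mean. For a uniform circular spot of radius w and half-recovery time t½, the apparent diffusion coefficient is about 0.22w²/t½. Look for unusually fast cells, which may lack a subunit.

**3. Suppose both mutants lack histone binding, but only B keeps Pol II. What belongs in the model?**

Histone recognition is then probably a minor influence on overall mobility, and A should not set the bound fraction. Pol II loss is a candidate explanation for A's speed, though it may not be the whole explanation. Allow for a small histone-bound population, since recovery averages all tagged molecules.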